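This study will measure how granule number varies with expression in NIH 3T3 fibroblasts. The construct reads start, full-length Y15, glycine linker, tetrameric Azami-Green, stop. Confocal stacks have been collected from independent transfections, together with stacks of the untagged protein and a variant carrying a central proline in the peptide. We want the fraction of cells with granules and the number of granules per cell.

Granule counts can mislead when Y15 ends the protein, where it may assemble poorly without a tail such as HA, or when a monomeric cargo forms clusters too small to see. Here Y15 is at the N-terminus of a tetramer, so neither concern applies. We will count puncta in the existing images in the usual way.

1. We will segment whole cells, including nuclei, with construct identities hidden, and exclude dying, saturated or partly imaged cells.
2. We will subtract background and use mean whole-cell fluorescence as the measure of expression.
3. We will set size and contrast thresholds using the untagged and proline controls, then apply them unchanged to every stack.
4. We will count objects in three dimensions so that each granule is scored once.
5. Within shared expression bins, we will report the fraction of cells with granules and the median count for each construct, treating transfections as the replicates for confidence intervals.

Puncta in excess of the controls will be read as tag-driven granules, and diffuse cells will be scored as having none.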